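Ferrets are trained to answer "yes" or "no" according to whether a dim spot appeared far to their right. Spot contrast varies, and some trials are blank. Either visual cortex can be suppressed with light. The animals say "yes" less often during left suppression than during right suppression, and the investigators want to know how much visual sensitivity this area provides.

A report combines evidence with bias. Suppose contralateral suppression removes evidence E and adds a pull B toward "no", while ipsilateral suppression pulls equally toward "yes". Relative to no light, the decision variable changes by −E − B and +B, so the sides differ by E + 2B. Suppressing both leaves just −E, which may be far smaller.

Hence run all three conditions with matched light per site, and measure the bilateral loss of psychometric slope against unlit trials. Support comes from mice and is mixed across laboratories, so first verify that blank-trial biases cancel in ferrets.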